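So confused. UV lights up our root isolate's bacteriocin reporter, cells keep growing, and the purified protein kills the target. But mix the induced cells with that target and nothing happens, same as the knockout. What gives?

My best bet is that the bacteriocin is made but never gets out. Many are released by lysis, and your cells keep growing after induction. The reporter only shows that the promoter fires, while purification may bypass release altogether.

The quickest test is to split an induced culture into filtered supernatant and washed, sonicated cells. Spot twofold dilutions of each, matched for culture volume, on a target lawn, alongside purified protein and the same fractions from the knockout.

1. If activity is mostly in the lysate, release is the problem. Follow OD and supernatant activity for six hours and again overnight, since lysis may come late or involve only a few cells. Try a UV dose series or mitomycin C at roughly 0.1 to 1 µg/mL, and check the genome for an intact lysis cassette, either nearby or in a prophage. Without one, stronger induction may not help.
2. If neither fraction is active, the isolate probably makes too little functional protein. Concentrate both with ammonium sulfate, retest and optimise induction. If your purified protein was recombinant, check that the native gene matches the construct and look for the protein by Western blot or mass spectrometry.
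3. If the supernatant kills, the mixing assay is at fault. Washing the induced cells may discard the toxin, or the target may outgrow a small dose. Use unwashed culture at 1:1, 10:1 and 100:1 producer to target, on agar as well as in liquid, and count target colonies selectively at 0, 2, 6 and 24 hours. Total OD can hide killing.

Also spike purified protein into a knockout and target mixture, at a dose that just kills the target alone. If it fails there, suspect degradation or poor receptor expression, and switch to the medium in which the protein worked.

If release is the problem, also try drying. It frees syringacin M from Pseudomonas syringae, probably from dying cells, though yours may differ. Grow producer and target together overnight on filter discs on agar, dry the discs for four hours in a sealed box over saturated MgCl₂, then regrow them unrinsed on fresh agar for about a day. Drying itself kills, so compare target counts between wild-type and knockout mixtures, both dried and undried.

If the protein stays inside whatever you try, an inducible lysis gene would test whether release is the missing step. Meanwhile, comparing wild-type and knockout lysates can establish that the isolate makes active toxin.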